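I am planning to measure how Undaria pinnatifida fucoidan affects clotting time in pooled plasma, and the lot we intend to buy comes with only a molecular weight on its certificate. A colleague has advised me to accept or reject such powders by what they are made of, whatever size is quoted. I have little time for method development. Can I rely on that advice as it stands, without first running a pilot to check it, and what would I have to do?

Yes, you can follow it without a pilot. A powder can carry the fucoidan name, measure around 10 kDa by SEC-MALS and display polysaccharide-like infrared bands while having no detectable fucose, only a trace of sulfur and mannitol as the one sugar detected. That is established for an ApexBio product. Why a 182 Da compound should accompany so large a reading is unresolved, but the advice does not depend on the answer. How widespread the problem is also remains open, so your own lot needs these measurements before you use it.

First, put some dry powder on an ATR-FTIR instrument. Look for sulfate at about 1210–1260 cm⁻¹ and uronic acid at about 1620 cm⁻¹, neither of which appears in the mannitol product. No sulfate band means you put the bottle aside. Seeing one only earns it the next test, since some products with that band have sugars that are roughly two-thirds glucose and less than a tenth fucose.

Second, treat 10 mg with 2 M trifluoroacetic acid for 2 hours at 120 °C. Dry the hydrolysate, take it up again and separate the sugars by anion-exchange chromatography with pulsed amperometric detection. Make sure your standards include mannitol.

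Third, send a portion for carbon and sulfur combustion analysis, and request ICP-OES if sulfur is very low. Multiply %S/%C by 2.25 to estimate sulfates per sugar, on the assumptions that residues have six carbons and all the sulfur is bound sulfate. For example, 9% sulfur and 23% carbon would give about 0.9.

For a fucose-rich Undaria product, expect fucose at roughly 40% of detected sugars and almost one sulfate per sugar. Glucose-rich material can fall to about one in ten.

Passing settles identity, and your clotting assay will then determine activity. If fucose is among the major sugars and sulfation is substantial, go on to the plasma work. If either is lacking, buy another lot.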